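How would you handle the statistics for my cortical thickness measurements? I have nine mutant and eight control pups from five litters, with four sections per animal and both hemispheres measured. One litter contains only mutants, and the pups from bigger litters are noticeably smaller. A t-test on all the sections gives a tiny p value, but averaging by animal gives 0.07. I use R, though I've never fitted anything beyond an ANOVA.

I would fit a mixed model that accounts for both animal and litter. The tiny p value is invalid because it treats 136 measurements as independent when you have 17 pups. The 0.07 is more honest, but it ignores litter differences, which could be either hiding or inflating the effect.

1. Average the sections and hemispheres to give one row per pup. With the same sampling in every animal, you lose essentially nothing for the genotype comparison. Check that sections come from matched rostrocaudal levels.

2. Plot thickness by litter, colored by genotype. Look for mutants differing from their own littermates in a consistent direction.

3. Install lmerTest, make genotype and litter factors with control as the reference, and run:

   `library(lmerTest)`

   `m <- lmer(thickness ~ genotype + (1 | litter), data = pups)`

   `summary(m)`

   `confint(m)`

   The genotype coefficient is the estimated mutant minus control difference.

4. Check it with `lm(thickness ~ litter + genotype, data = pups)`, which is just an ANOVA with litter as a block. This uses only comparisons within litters, so the mutant-only litter contributes nothing to the genotype estimate. If the two estimates differ much, that litter is probably responsible, and I would trust the blocked one. It is also your fallback if lmer reports a singular fit, meaning it estimated the litter variance as zero, which is common with five litters.

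5. Let the litter term handle litter size, since littermates share it and five litters cannot support much more. Keep body weight out of the main model, because the mutation might itself reduce growth. Add it in a secondary analysis to ask whether the cortex differs beyond what body size predicts.

Commit to the main model before seeing its p value, and report the difference in micrometers with its 95% confidence interval, plus the numbers of pups and litters. If the interval spans both zero and a meaningful effect, the result is inconclusive. A follow-up would gain most from more mixed-genotype litters, culled to a common size.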